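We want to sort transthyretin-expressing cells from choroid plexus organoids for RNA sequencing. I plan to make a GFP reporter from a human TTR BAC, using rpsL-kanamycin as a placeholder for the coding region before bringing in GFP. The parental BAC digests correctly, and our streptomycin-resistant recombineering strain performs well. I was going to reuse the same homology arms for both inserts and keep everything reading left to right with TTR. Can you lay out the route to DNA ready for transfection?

Aligning everything with the gene is customary, but here it risks leaving you without a stable intermediate. The placeholder has its own promoter and disappears later, yet E. coli must maintain it first. At human TTR, the gene's direction fails and the opposite direction works, so reverse your cassette.

1. Take U as the 50 sense-strand bases preceding the start codon and D as the 50 following the stop codon. Read the cassette from its promoter toward its kanamycin end.

2. Order the primers as follows, written 5′ to 3′. The forward primer joins U to the reverse complement of the cassette's last 24 bases. The reverse primer joins the reverse complement of D to the cassette's first 24 bases.

3. Amplify the cassette, recombineer it into the BAC, and select on kanamycin. Prescreen in 96-well plates across both junctions. Pair the upstream flanking primer with one reading out of the kanamycin end, and the downstream flanking primer with one reading out of the promoter end.

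4. Examine positives by restriction digestion and pulsed-field electrophoresis, because correct junctions do not exclude rearrangements elsewhere.

5. Electroporate verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette. This separates modified BACs from unmodified ones sharing the cell. Proceed only with clones that keep the expected digest and streptomycin sensitivity after regrowth.

6. Restore the recombineering functions and exchange the cassette for GFP under streptomycin selection. GFP must point in TTR's direction.

7. Retransform to remove residual intermediate, repeat the digest, and sequence the insert and both junctions before preparing transfection DNA.

The reason for the orientation effect is unknown, and there is no reliable success rate to plan around. The evidence is limited to this locus and cassette, so if you later add an untested marker gene, build both orientations side by side.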